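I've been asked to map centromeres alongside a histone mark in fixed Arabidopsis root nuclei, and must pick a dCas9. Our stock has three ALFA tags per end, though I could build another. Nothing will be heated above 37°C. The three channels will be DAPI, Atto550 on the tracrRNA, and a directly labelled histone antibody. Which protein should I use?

Heat damage to the histone epitope is no concern at 37°C.

A short run of tags does make me wonder about lost brightness, since probes that collect their fluorescence through tags can be limited by how many they carry. With minibody and secondary, ALFA signal scales almost proportionally from three copies to twelve, making six per end twice as bright as three. Twelve per end is weaker with more background, and short linkers don't help.

All of that requires something to bind the tags, and nothing in my stain does. Each complex brings its dye on the RNA, so extra tags would add no light. I'll take the stock protein, assemble it with the labelled guide, and stain normally.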